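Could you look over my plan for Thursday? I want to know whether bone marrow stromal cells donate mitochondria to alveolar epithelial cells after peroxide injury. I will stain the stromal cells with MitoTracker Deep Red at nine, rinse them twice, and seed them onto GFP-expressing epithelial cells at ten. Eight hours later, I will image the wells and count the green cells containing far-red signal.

Move the staining to Wednesday morning. Rinsing clears dye from outside the stromal cells, but they keep releasing it from within, and it can stain the epithelial cells' own mitochondria, mimicking donation. After staining, rinse with PBS, wash five times with growth medium, and leave the attached cells in dye-free medium for about 24 hours. On Thursday, discard that medium, harvest, and wash the pellet twice before seeding. Evidence for this interval covers few cell types, so check that filtered medium conditioned by rested donors for eight hours leaves epithelial cells unstained.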